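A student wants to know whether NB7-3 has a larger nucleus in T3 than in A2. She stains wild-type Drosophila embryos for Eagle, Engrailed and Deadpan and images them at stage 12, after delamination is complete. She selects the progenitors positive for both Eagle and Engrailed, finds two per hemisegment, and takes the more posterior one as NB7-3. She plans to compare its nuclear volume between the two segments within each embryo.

A hasty verdict would wrongly reject her assignments because she compares thoracic and abdominal Eagle cells without staining for Msh.

Question 1. When does such a comparison require Msh?

It does when the anterior, Engrailed-negative cells must be named. The thorax contains five Eagle-positive neuroblasts per hemisegment, one more than the classical list. The additional Msh-positive cell, provisionally NB3-4, lies where NB3-3 is expected, and NB3-3 is the Msh-negative cell just lateral to it.

Question 2. Could that confusion affect her measurements?

It could not, because she selects only Engrailed-positive cells. This excludes NB3-4, NB3-3 and NB2-4 alike. Her pair consists of NB6-4 and NB7-3 in both segments, with NB6-4 being a glioblast in A2. The more posterior member is NB7-3, as she assumed.

Question 3. How should she proceed?

She should follow her plan with the existing images. She outlines each NB7-3 nucleus, averages the left and right volumes, subtracts the A2 value from the T3 value, and analyses those differences with embryos as the replicates.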